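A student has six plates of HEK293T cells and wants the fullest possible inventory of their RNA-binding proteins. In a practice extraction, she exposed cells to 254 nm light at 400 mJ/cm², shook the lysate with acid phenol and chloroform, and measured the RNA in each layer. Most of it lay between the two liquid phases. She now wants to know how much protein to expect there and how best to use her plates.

She should fix with 0.1% formaldehyde for discovery and keep UV for confirming direct contact.

Suppose a transcript carries n proteins, each crosslinked independently with probability p. If one link suffices to reach the interphase, the fraction of RNA recovered is 1 − (1 − p)ⁿ. The fraction of bound protein recovered is only p. With large n, RNA recovery approaches completeness even when p is tiny, which is the likely situation with UV. Her RNA measurement therefore cannot predict protein yield. She needs to raise p without trapping bystanders, and mild formaldehyde does this.

She should fix in PBS for 10 minutes at room temperature and quench with 125 mM glycine for 5 minutes. Three TRIzol separations remove free protein. She then precipitates the interphase with methanol, heats it in SDS buffer at 95 °C for 20 minutes, cools it, and digests with RNase A/T1 overnight. Another separation releases the proteins into the organic phase.

Purity evidence covers few markers. Blotting equal fractions against UV, uncrosslinked and no-RNase controls will measure her gain and test whether hnRNP C requires RNase while histone H3 and actin remain excluded.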